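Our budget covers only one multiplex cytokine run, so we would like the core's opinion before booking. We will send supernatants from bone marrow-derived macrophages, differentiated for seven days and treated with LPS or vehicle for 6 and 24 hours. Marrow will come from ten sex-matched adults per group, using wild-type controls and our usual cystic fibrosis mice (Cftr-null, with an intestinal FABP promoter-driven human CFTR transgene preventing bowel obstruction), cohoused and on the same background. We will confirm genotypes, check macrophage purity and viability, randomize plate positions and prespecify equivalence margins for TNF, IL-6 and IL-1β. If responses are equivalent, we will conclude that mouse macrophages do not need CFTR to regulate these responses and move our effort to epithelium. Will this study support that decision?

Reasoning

Equivalence would show that CFTR is dispensable only if the mutant macrophages actually lack it. Do they? They lack mouse Cftr, but every cell also carries a human CFTR transgene that the wild types do not. The FABP promoter favors intestinal expression, yet a transgenic promoter's specificity depends partly on its insertion site, and expression elsewhere is possible. Would a small leak matter? Macrophages normally express very little CFTR, so a trace by intestinal standards could approach their usual supply. Human CFTR plainly works in mice, since it rescues the gut. A leak could therefore produce exactly the equivalence that would end this project, and genotyping would not reveal it.

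Could the animals' intestinal health or microbiota distort the comparison instead? Cohousing and a shared background reduce that concern, and seven days of differentiation in common medium removes most acute influences from the donor. Purity checks, viability checks and randomized positions cover the main culture and plate artifacts. I see no reason for those factors to cancel a real defect across three cytokines and two times.

Are ten animals enough? The standard error of the difference is about 0.45 standard deviations, giving a 90% interval of roughly 0.8 on either side. With 25% variation between mice, for example, that is about 20%. Greater noise would make the prespecified equivalence test inconclusive rather than falsely reassuring, so sample size does not undermine a pass.

As it stands, the study would not securely support moving to epithelium. I do not know that this transgene is active in macrophages, but I am confident that the conclusion depends on excluding that risk. Before booking, run species-specific RT-qPCR for human and mouse CFTR on resting and LPS-treated macrophages from both groups, with intestinal positive controls and reactions lacking reverse transcriptase. If human transcript is undetectable at a sensitivity that detects the native mouse message, proceed. Otherwise, spend the single multiplex run on marrow from Cftr-null mice without the transgene.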